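In cultured cells that recycle endocytosed fluid rapidly, an actin-depolymerizing drug can cut dextran entry by more than half, yet the defect can be masked in longer pulses. Anyone using only a long pulse may wrongly call uptake actin-independent.

The drug inhibits exit as well as entry, and retained dextran offsets the entry defect. Exit can be fast enough to matter even in a brief assay: untreated cells can lose about 40% of their preloaded signal in 5 minutes. Slowed exit may not explain all of the catch-up, because when total drug exposure is fixed, longer pulses also start after less pretreatment.

This holds for macrophage-related Drosophila S2R+ cells at 21–24°C with 1 µM Latrunculin A. The timing and extent of masking shouldn't be assumed in cells that recycle more slowly or with other drugs. The principle, however, is general: accumulated tracer is entry minus exit, so a treatment that slows both can look inactive.

Run a 1-minute pulse alongside longer ones, using 1–2 mg/mL dextran and holding total drug exposure at 30 minutes, including the pulse. This reveals the hidden entry defect for the cost of a few extra dishes, although even 1 minute isn't established to be free of efflux. Keep the longer pulses, because the pattern can reverse: in these cells, the actin stabilizer jasplakinolide has little effect on early dextran uptake but lowers later accumulation.

A workable way to measure efflux is to load cells with dextran for 2 hours, chase without probe in drug or vehicle for increasing times, then fix and quantify the remaining signal. Long loading may not give the exit rate of newly internalized fluid. Acid quenching of FITC can mimic loss, so use a pH-insensitive dextran or neutralize endosomes after fixation, for which 30 mM ammonium chloride is workable.

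In another system, include the short pulse by default, especially when perturbing actin or recycling. Give drug and vehicle dishes identical pretreatment, pulse a pH-insensitive dextran for about 1 minute or your usual time, and subtract an on-ice background. Compare the treated-to-control ratios at the two times.

A long pulse is right when you want net accumulation or are simply labelling late endosomes and lysosomes. It also measures entry adequately when uptake is linear from time zero through the pulse in both treated and control cells.

If the ratios match, keep your usual pulse for that treatment. If a deficit appears only late, investigate retention or delayed drug action before calling it an entry defect. If an early deficit fades, use the short pulse for entry and chase preloaded cells for increasing times to test for slowed efflux.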